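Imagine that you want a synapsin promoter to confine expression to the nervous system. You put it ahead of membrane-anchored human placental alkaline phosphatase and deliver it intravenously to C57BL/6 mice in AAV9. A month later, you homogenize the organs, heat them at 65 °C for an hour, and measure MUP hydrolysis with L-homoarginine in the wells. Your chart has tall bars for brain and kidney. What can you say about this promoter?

Those bars come from any phosphatase still able to cleave the substrate. Heat and inhibitor suppress most mouse activity, but kidney can retain a great deal, so that bar is probably background. How much remains is not well established, and buffer wells cannot tell you. Put kidneys from several saline-injected mice through the identical assay, and subtract their protein-normalized mean from the treated mean. Then look for reporter by staining or mRNA. You need both an excess and that confirmation to call the promoter leaky in kidney. Without controls, leave the question open.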